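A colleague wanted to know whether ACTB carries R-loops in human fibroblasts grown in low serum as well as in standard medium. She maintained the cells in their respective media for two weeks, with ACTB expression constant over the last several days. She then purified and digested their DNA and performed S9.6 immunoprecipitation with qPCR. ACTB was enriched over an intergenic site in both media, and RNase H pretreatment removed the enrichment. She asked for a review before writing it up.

Keep the assay and report hybrids at ACTB in both media. S9.6 pull-downs of purified DNA become doubtful when a gene activated within minutes gives no signal, since its hybrids may be too fragile to withstand extraction. That situation calls for crosslinking cells and immunoprecipitating tagged RNase H1. Her cells, however, had two weeks to settle, and ACTB was being transcribed steadily. Its hybrids evidently survived preparation, and their sensitivity to RNase H supports their identity. She should present percent input beside the enzyme-treated and intergenic controls, as usual.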